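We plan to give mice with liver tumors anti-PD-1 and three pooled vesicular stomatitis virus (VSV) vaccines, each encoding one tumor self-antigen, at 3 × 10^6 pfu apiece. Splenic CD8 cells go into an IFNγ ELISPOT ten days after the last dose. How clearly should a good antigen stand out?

You are scoring unfamiliar responses once, on a date that suits a fast one. Until a slow response has had time to build, it looks like none at all. Marrow cultures mislead this way: some progenitors seem barren at one week, yet their dendritic cell output peaks after two.

Your date suits antiviral T cells, so a good self-antigen might not stand out at all, and you would discard it.

CD8 responses to a VSV-encoded self-antigen can grow between days 10 and 30, when you would expect contraction. At your pooled dose, they can go from undetectable to positive. The evidence covers only one antigen, but make about day 30 your deciding harvest, with irrelevant-antigen vector controls matched for date, total dose and anti-PD-1. Retest negatives singly at 10^7 pfu before dropping them.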